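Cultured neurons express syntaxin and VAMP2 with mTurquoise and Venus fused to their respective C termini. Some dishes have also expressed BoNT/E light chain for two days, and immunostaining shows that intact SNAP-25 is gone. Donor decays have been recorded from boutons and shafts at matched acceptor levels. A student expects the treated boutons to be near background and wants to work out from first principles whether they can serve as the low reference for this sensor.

Begin by writing the bouton signal as cis + b, where cis comes from post-fusion complexes and b is any bouton-specific association that the probes detect. Shafts contribute cis alone. Prolonged silencing takes cis towards zero, leaving approximately b.

With N-terminal tags, that remainder is substantial, about 12–16%, because the two uncleaved SNAREs stay associated, probably at active zones. Silenced boutons then make a misleading reference.

These tags, however, are on the C termini. Before fusion they lie on opposite sides of separate membranes, and they meet only once those membranes merge. Thus b is effectively zero for this sensor, and the student's expectation holds.

Proceed as usual. Fit two exponentials and, unless the fit handles incomplete decay, multiply each amplitude by 1 − exp(−T/τ), for pulse interval T and lifetime τ. Divide the fast amplitude by the sum to obtain the bound fraction. Untreated boutons and shafts should read alike, and both should approach donor-only background after treatment. The treated boutons are a suitable low reference for cis complexes.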